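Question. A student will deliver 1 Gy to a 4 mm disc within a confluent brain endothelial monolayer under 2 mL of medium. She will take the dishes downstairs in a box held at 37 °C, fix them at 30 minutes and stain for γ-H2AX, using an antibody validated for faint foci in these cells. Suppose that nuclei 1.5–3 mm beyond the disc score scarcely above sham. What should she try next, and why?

Model answer. An insensitive stain is the natural first suspect, but this antibody is already known to detect faint foci here.

Attention should turn to the interval before fixation, when a spreading response is exposed to fluid motion. Such motion helps to distribute a substance made at a single source. It can have the opposite effect on a chain in which each cell must be triggered to release the next portion. That chain probably depends on messengers staying concentrated where they emerge.

These endothelial cells appear to form such a chain through ATP, IP3 and calcium, with bystander hemichannels opening within five minutes. The box preserves temperature, but the medium still washes about on the stairs. She could lose part of a response that involves only around a tenth of nuclei or fewer, and mistakenly conclude that 1 Gy is too little. More radiation is unlikely to help, as bystander damage in these cells is similar at 1 and 20 Gy.

Moving dishes can itself diminish distant damage, so her scores would probably understate the undisturbed response. She should repeat the same dose, keeping dishes warm where they were irradiated and neither lifting them nor changing the medium before fixation. Because the effect is not extensively documented, she should also take a parallel set downstairs. Both sets need their own shams and fixation at 30 minutes. For each, she should calculate 100 × positive nuclei / total nuclei at 1.5–3 mm and subtract the sham value. A larger excess in the stationary set would identify handling as a cause.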